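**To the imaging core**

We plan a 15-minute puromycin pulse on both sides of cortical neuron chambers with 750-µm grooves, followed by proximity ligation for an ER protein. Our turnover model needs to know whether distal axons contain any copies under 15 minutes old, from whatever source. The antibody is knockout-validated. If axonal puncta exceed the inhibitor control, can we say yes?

**Reply**

A mobile product with a persistent tag usually makes me cautious, because its destination can be mistaken for its source. Root cells, for instance, can fluoresce with reporter protein made next door.

Your axons may well receive such signal, since labelling cell bodies alone can produce puncta across those grooves in that time. That would undermine a claim of local synthesis. Your model, however, asks only about age, and a chain tagged during the pulse is equally young wherever it was made.

Go ahead with both compartments labelled, fix immediately, and compare with the inhibitor control. If puncta exceed it, report that newly synthesised protein is present in distal axons.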